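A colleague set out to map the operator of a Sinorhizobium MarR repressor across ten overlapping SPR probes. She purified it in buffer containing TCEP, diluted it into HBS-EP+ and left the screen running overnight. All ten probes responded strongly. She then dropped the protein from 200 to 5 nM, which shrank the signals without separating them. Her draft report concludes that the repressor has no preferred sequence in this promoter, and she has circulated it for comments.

The conclusion is premature because the screen ran without added reductant. Dilution left too little TCEP to rely on. If the repressor has even a single cysteine, its dimers may have become disulfide-linked, producing heavy complexes that obscure the operator. Dropping to 5 nM would not break those links, and would leave a weak site almost empty.

She should check the sequence and, if a cysteine is present, pre-reduce the protein and return to 200 nM with fresh 1 mM DTT in both the running buffer and the diluent. Everything else should stay fixed, with no extra salt or competitor. DTT belonged in the initial screen.

If a few probes now stand out, she should test 10, 100 and 1,000 nM alongside unrelated DNA, then truncate and align the positives. Support for the multimer explanation is limited, so she should also look for reducible larger species by running untreated, reduced and peroxide-treated samples on a nonreducing gel. If reduction has no effect, electrostatic binding, aggregation and chip binding come next.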